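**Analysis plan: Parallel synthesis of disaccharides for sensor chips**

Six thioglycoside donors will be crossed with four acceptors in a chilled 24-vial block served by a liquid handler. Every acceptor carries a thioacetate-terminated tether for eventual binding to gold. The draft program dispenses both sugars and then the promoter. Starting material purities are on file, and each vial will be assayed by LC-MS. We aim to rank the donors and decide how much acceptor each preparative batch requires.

**Dispensing order.** The program will be changed so that acceptors enter last. Otherwise the promoter may attack their thioesters, giving near-zero yields that we would wrongly blame on the donors.

Each donor, in dry dichloromethane over sieves at −78 °C, will receive 3 equivalents of AgOTf followed by 1.0 equivalent of p-toluenesulfenyl chloride. Acceptor (0.9 equivalent) will be dispensed only when an aliquot shows no remaining donor. Vials will warm to −20 °C over an hour and be quenched with diisopropylethylamine on completion.

**Scoring.** We will rank by isolated product with the correct mass and a thioester carbon signal near 195 ppm. Acceptor loss will not count as coupling.

**Checks.** Because the precedent is narrow and the mechanism unproven, one pair will also be run in the original order. Donors that do not survive the wait will be reconsidered as imidates.

**Scale-up.** Moles of acceptor will equal target mass divided by (product molecular weight × fractional yield). We will use 0.5 until measured yields replace it.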